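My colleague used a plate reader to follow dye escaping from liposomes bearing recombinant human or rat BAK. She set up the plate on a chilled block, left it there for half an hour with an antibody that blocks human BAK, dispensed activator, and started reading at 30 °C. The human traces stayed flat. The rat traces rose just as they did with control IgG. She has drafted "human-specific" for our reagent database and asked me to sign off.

That label could write off an antibody that inhibits rat BAK. The traces show only that too little was bound when activation began. A slowly binding ortholog can stay mostly free on a chilled block, and the reader's heat arrives when the activator is already working. Dye leakage is irreversible, so late binding cannot undo the signal. The flat human traces confirm good antibody without validating these conditions for rat.

The essential revision is to move the warming ahead of the dispensing. Prepare two plates containing both proteins, with antibody at 0.1 mg/mL as a first guess. Hold one cold and the other at 30 °C for 30 minutes, then add activator and read. Include warmed wells without activator, both with and without antibody, to expose heat activation or leaky liposomes. If those wells leak badly, this preparation is unsuitable for warming.

Evidence for such rescue comes from a single antibody, so check by native gel shift that binding before activation tracks inhibition. Until then, the database should read "rat inconclusive, cold pre-incubation only."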